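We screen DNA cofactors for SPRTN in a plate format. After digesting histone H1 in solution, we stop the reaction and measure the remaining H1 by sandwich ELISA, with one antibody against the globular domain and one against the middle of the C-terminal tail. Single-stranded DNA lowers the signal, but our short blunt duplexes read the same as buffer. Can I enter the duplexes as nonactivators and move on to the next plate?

Hold off, because short blunt duplexes mainly make SPRTN remove about 2 kDa from H1's C-terminal tip. That leaves both of your epitopes connected, so cleaved H1 still gives full ELISA signal.

Put one dye on a cysteine at the very C-terminus, remove unreacted dye, and repeat the digests as time courses. Separate them on a Tris-Tricine gel with the front retained, and scan the full lanes before staining. Enter a duplex as an activator if even the smallest fluorescent peptide accumulates beyond the no-DNA and no-enzyme controls.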